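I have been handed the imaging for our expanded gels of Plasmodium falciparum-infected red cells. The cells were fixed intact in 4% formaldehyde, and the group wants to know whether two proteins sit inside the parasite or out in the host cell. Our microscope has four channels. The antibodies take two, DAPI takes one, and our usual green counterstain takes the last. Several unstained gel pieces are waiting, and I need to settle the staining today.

What I need is boundaries, and the counterstain, DyLight 488 NHS ester, can supply them if I dilute it in 3% BSA/PBS. My instinct would be to keep albumin away from an amine-reactive dye. But in plain PBS it emphasises protein-dense structures such as rhoptries, which won't tell me where the parasite ends. With BSA, it outlines the red cell membrane, parasite plasma membrane and nuclear envelope.

After blocking, primaries and washes, I'll add the dye at 10 µg/mL in 3% BSA/PBS with the secondaries and DAPI, for 2.5 hours at room temperature in the dark. Then I'll wash and re-expand. The albumin has to be in that tube, because blocking alone leaves the protein-density pattern. If I later need to separate crowded schizont nuclei in 3D, I can subtract this channel from DAPI.

The evidence is thin and the mechanism unknown, so I won't call it a lipid stain. I'll first try both diluents on pieces of one gel, judge the outlines in single slices, and label every image with its diluent.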